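Read a prion blot hastily and you may call dirty steel clean. Disease-associated protein normally survives digestion as a smaller fragment. Dried onto steel, it can survive at its original size, possibly because attachment shields it. Demand the smaller band and you dismiss real contamination.

Now take cells engineered to make CRY1, a protein that represses its own production. Working clones can contain less of it than their parents, possibly through feedback, so screening for extra protein discards them. Both rules describe the usual positive and reject the unusual one.

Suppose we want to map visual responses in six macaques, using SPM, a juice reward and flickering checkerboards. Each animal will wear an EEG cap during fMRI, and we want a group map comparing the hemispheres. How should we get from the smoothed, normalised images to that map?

Here too, a rule decides what qualifies. SPM's default mask admits only voxels above 80% of global mean intensity in every volume. Brightness stands in for brain, as band size did for contamination and abundance for activity. Dim cortex is the unusual positive, and losing it in one animal removes it from the group, possibly creating a false asymmetry.

In people, EEG equipment, probably the cables, can darken cortex enough for this to happen, so a missing cluster may never have been tested. In macaques, treat that as a suspicion. Overlay every individual mask and the group mask on the anatomy, and compare holes with dark patches in the mean images. Where excluded cortex retains signal, lower the intensity threshold, supply an explicit macaque brain mask and refit. Confirm coverage and compare temporal signal-to-noise ratios before comparing hemispheres.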